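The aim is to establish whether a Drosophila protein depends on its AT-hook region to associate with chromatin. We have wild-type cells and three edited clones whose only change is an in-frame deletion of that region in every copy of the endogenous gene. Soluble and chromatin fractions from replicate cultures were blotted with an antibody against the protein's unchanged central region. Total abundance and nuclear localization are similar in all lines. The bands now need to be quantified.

Fractionation signals arise because protein attached to chromatin sediments with it, while free protein stays in solution. With fusion constructs, a tag can obstruct a backup binding surface and make a deletion look more damaging than it is. These cells make untagged protein, and the antibody is applied only after fractionation, so that mechanism cannot operate. Nor is there a short probe to restrict contacts. We will therefore use the standard comparison without additional constructs.

For each culture, we will subtract background from bands within the linear range, correct to equal cell equivalents, and calculate the bound fraction as chromatin/(chromatin + soluble). Histone H3 and tubulin will confirm clean separation. We will report each clone's difference from wild type with a confidence interval based on independent cultures.

A fall to background in all clones will be described as a requirement under these extraction conditions. A partial fall will be described as a contribution. Neither outcome alone proves direct DNA contact, since the region could also support oligomerization.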